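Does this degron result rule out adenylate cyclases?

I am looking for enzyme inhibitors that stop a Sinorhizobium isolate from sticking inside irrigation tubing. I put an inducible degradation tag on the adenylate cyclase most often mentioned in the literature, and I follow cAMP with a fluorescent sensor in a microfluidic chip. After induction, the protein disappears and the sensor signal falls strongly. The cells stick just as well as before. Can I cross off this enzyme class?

Best answer: Search your genome for every other cyclase by protein similarity, then remove each and measure adhesion, even when cAMP stays normal. Your sensor shows who fills the overall pool, but a minor producer could control sticking. Degrading the major producer leaves that enzyme working, whereas an inhibitor might block both. Polyphosphate kinases in Acinetobacter baumannii provide a precedent, with one copy sustaining the pool and another supporting biofilm.

Combine depletions if single ones do nothing. Experience varies between labs, so confirm any hit in your isolate with an untagged rescue copy.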